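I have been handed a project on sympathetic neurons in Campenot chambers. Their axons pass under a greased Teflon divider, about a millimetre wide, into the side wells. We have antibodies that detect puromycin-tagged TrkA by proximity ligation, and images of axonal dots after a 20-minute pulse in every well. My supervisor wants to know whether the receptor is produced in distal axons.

Most people would first count those dots and trust the divider's width to exclude anything made centrally. But a millimetre in 20 minutes is under 1 µm/s, and vesicles can travel faster. Even a little export from highly productive cell bodies could look like local production. Cycloheximide throughout the dish would silence both sources and leave me no wiser.

I therefore need three sets of dishes, pulsed identically and fixed at once, with the fluid level lower wherever puromycin goes. The first gets puromycin in the side wells alone (A). Its cell bodies must stay essentially dark, or isolation has failed. The second gets it in the centre alone (S), where somatic dots confirm labelling and side-well dots reveal crossover. The third gets inhibitor and then puromycin in the side wells (B).

I will score dots per tubulin-positive axon area, equally far from the divider, in independent cultures. I need A above B, and preferably above S. The evidence for crossover is narrow and comes from microfluidic devices, so I will gauge its importance here with (S − B)/(A − B). Our existing images leave the receptor's origin open.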